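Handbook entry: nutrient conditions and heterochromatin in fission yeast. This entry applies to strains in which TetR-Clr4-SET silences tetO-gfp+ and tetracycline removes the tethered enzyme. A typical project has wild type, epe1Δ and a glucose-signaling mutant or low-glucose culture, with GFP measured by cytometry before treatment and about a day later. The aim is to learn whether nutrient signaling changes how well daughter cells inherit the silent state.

Establish that the cultures start equally silenced before interpreting any later sample. Git3, cAMP and Pka1 promote Epe1 translation, but reducing that signal does not reproduce epe1Δ here. Both git3Δ and low glucose weaken silencing before tetracycline, although they increase spreading at a native boundary. The cause is unknown and the evidence is limited, so measure the defect in your own strains. The safeguards below are reasoned, not validated.

1. **Run untreated cells before booking a sort.** Fix the off gate at the 99th percentile of GFP-negative cells. Compare whole distributions with silenced wild type and an unsilenced control, because a percentage can hide a shifted peak.
2. **For matching baselines, divide the final off fraction by the initial off fraction.** Compare this retention by doublings and by hours, since slow growth exaggerates persistence. Wild type and epe1Δ normally qualify.
3. **For shifted baselines, report an initial silencing defect with inheritance unresolved.** The ratio cannot equalize starting chromatin and is unstable when off cells are scarce. Late off cells must not be labeled a memory population for sequencing. Equally, the defect does not prove that memory is absent.
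4. **Consider sorting before release if there is a distinct off population.** Check H3K9 methylation by ChIP and follow the cells with and without tetracycline, to separate release from background instability. Conclusions apply to that subset alone.
5. **Assess Epe1 function with ade6+ just outside the mating-type boundary.** Use colony color and RT-qPCR. Expect git3Δ to increase silencing less than epe1Δ does. Six hours in 0.1% glucose with 3% glycerol should roughly halve wild-type expression and barely affect git3Δ. This tests spreading, which does not establish inheritance.
6. **Confirm dependence on Epe1.** At the boundary, epe1Δ git3Δ should resemble epe1Δ, and cgs1Δ should raise Epe1 and reduce spreading in git3Δ. Measure the protein, because RNA-seq would miss a translational change.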